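Dear colleague,

A marker is known to be exclusive only where somebody has looked. The G42 mouse line labels fast-firing inhibitory neurons in neocortex, yet in piriform cortex, which handles smell, it labels slower cells with broad spikes. Anyone trusting the label there assigns their properties to the wrong class.

Likewise, activating fly neurons through a supposedly brain-specific genetic switch can raise sleep and then lower it. This looks like compensation by the brain, but the drop probably comes from nerve cord cells that carry the switch too. Both labels take in a population that nobody intended. Now to your plan.

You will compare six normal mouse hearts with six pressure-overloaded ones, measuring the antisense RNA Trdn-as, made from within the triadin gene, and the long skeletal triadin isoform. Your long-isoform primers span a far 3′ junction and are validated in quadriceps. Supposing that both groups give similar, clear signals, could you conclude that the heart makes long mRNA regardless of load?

Your identifier also earned its reputation elsewhere, and a new tissue may hold other things that bear it. The junction is your label, and quadriceps your neocortex. The unintended population is known: in mouse heart, the Trdn-as promoter also fires in the sense direction, making a non-coding RNA whose unannotated first exon splices onto triadin's remaining exons. Its product is identical to yours, so it could supply much of both signals and conceal a real change.

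You could therefore conclude neither presence nor constancy. Put the forward primer upstream of that promoter, in shared sequence around exon 8, and the reverse in skeletal-specific exons 9–10. Exclude the cardiac-specific end, require a spliced product, and then compare your groups.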